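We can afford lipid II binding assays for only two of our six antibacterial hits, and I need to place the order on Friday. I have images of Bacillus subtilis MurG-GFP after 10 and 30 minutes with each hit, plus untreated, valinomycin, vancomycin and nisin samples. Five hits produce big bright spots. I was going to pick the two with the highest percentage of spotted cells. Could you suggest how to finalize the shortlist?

Rescore the images before ordering, because your ranking could favor simple depolarizers. Valinomycin gathers fluid membrane domains into patches without dissolving them, so MurG stays bound and forms big spots there too.

Sort the hits by what accompanies those spots. Surviving small foci resemble valinomycin, their absence resembles vancomycin, and added cytosolic fluorescence resembles nisin. Favor the last two groups, checking the 10-minute images because longer depolarization also thins out small foci. Each pattern represents only one drug, so confirm that unclustered, membrane-bound GFP-MreB stops moving before spending the money.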